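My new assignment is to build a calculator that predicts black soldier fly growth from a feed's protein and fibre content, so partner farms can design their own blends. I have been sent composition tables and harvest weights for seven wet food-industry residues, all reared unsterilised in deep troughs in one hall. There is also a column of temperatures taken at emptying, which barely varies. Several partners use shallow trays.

Before fitting anything, I need to know whether these weights reflect composition alone. The flat temperature column cannot tell me. Residues self-heat at different stages, and troughs that end level may have been more than 20 °C apart earlier. If a fibrous residue overheated, my model would charge any damage to fibre, then carry that penalty into shallow trays that might never get hot.

I will ask for core temperature logs. Failing those, I need a fresh run with each trough probed at least daily from loading, plus pH, sample weights and notes on edge temperatures and where the larvae sit. I will compare when the peaks come, how long they last and whether growth slackens around them.

Adding temperature as a covariate will not reliably help if only one residue heats. Where histories differ, I want cooled and uncooled troughs of each residue at the same ration, moisture and density, with the cooled curves confirmed to match. I cannot guess the size of the bias without that. Meanwhile, I will label these figures as yields for our troughs, heating included.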